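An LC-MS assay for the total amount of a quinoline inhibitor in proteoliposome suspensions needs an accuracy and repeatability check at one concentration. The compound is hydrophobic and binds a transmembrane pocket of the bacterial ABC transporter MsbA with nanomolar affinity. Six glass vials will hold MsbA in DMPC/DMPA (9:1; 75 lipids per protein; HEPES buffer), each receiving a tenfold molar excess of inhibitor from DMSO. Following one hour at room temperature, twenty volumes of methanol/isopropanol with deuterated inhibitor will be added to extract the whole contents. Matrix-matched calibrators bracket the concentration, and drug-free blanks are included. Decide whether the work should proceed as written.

A hydrophobic quinoline delivered from DMSO will distribute among the MsbA pocket, the bilayer, the buffer and perhaps the glass. At tenfold excess, most of it cannot occupy the specific site, and with ten inhibitor molecules per 75 lipids I expect substantial membrane loading, possibly with some precipitation. That would worry me if an aliquot were being withdrawn or a free concentration reported. Here the solvent goes onto the whole contents, so drug on the wall or in aggregates is extracted along with everything else.

DMSO can perturb the bilayer, and room temperature is close to the DMPC phase transition, so partitioning could differ between vials. Neither changes the total amount in a vial, and for the same reason it doesn't matter whether one hour achieves equilibrium.

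The alcohols precipitate protein as well as dissolving drug, which makes me wonder about inhibitor being carried down in the pocket before the deuterated standard can mix with it. But nanomolar affinity depends on a folded protein and on water favouring burial of a hydrophobic ligand. Twenty volumes gives about 95% organic solvent, which should disrupt the membrane and pocket while providing a good home for the compound. Nothing described suggests covalent attachment, so I have little reason to expect a retained fraction.

That solvent also brings lipids and HEPES into the extract, where they can suppress electrospray ionisation. Anionic DMPA might additionally pair with a protonated quinoline. The deuterated analogue should experience nearly the same effects, and even if deuteration shifts its retention slightly, the matrix-matched calibrators share that difference. Drug-free blanks will reveal interfering matrix signals, and bracketing avoids extrapolating the response.

Six separately dosed and extracted vials then give a mean to compare with the known addition and a scatter that covers preparation as well as measurement. That matches the limited aim of accuracy and repeatability at one concentration. I would proceed as written.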